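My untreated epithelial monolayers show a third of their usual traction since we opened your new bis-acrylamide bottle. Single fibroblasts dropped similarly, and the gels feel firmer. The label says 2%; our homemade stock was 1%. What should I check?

Check first whether you kept the same bis volume in your recipe. If so, you doubled the crosslinker and made stiffer gels. The beads move less, and analysis using the old modulus underestimates traction, which fits both cell types dropping together. Use half the volume of the 2% stock and make up the difference with water.

To confirm it, cast the corrected and uncorrected recipes side by side, plus one with the old stock if any remains. Measure their moduli by AFM, rheometry or ball indentation, and plate fibroblasts on spare gels. The corrected recipe should restore your usual displacements.

Doubling bis may not explain the whole threefold drop, so if a gap remains, check these:

- The homemade stock may have been below 1% through age or incomplete dissolution. Adjust the new recipe to your target modulus by measurement.
- The acrylamide, APS or TEMED may also have been replaced. Check the acrylamide percentage, and remember that fresh initiator can give firmer gels.
- If stiffness is right but cells spread poorly, repeat the coating with fresh reagents.

Keep the affected data. Traction scales linearly with Young's modulus, so you can multiply by the measured modulus divided by the assumed one. Treat those experiments as a separate stiffness condition, though, because cells adapt their pulling to the substrate.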